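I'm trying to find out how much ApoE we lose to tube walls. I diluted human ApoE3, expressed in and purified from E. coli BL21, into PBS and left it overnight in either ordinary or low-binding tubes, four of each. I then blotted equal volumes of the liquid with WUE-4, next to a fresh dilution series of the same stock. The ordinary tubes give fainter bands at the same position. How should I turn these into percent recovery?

WUE-4 gives less signal from sialylated ApoE than from the same amount without sialic acid, even after SDS-PAGE. That matters when mammalian samples differ in sialylation, as medium and lysate or treated and control cells can, and those comparisons call for paired neuraminidase and mock digests. Your protein was made in BL21, which does not sialylate it, and a night in PBS cannot change that. Ordinary densitometry is appropriate, with no digestion.

1. Subtract local background from each band on an unsaturated exposure.
2. Fit signal against amount for the fresh dilution series, and make sure that every test band falls within its linear portion. Reload any that do not.
3. Convert each signal to a concentration using the volume loaded.
4. Calculate recovery as 100 × overnight concentration / starting concentration.
5. Report the mean and spread for each plastic, counting each tube as one replicate.

Glance over the full lanes for fragments or aggregates before attributing the whole loss to the walls. You can read the fainter bands as less ApoE remaining in solution.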